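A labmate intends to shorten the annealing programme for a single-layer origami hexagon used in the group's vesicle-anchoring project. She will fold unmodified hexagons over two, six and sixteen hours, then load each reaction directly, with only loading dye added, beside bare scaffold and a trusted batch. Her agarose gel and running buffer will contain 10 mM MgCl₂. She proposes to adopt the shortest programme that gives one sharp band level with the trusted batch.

Origami's position on a gel reflects both its own structure and anything it is stuck to. That matters elsewhere in this project, because in about 10 mM Mg²⁺, flat origami can adsorb to DOPC/DOPE vesicles without cholesterol. A vesicle-dependent shift alone therefore doesn't prove anchoring. The effect has been characterised only qualitatively, and different labs reach different results, so anyone doing those assays should check anchor-free origami with and without vesicles. A control that shifts is the reason to try a Mg²⁺-free assay with 500 mM NaCl in the sample, and then recheck both the fold and the control.

Her samples, however, go straight from the folding tube into the wells. No lane contains lipid, so adsorption to vesicles cannot affect any band. Magnesium is appropriate here because it preserves the structures she wants to compare. Exchanging the buffer would add handling and could change the products before she had assessed them.

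She can follow the ordinary procedure.

1. She should prepare all three reactions from one master mix, so that only the annealing programme differs.
2. She should load equal amounts of scaffold in each lane, including the two references, so that band intensities are comparable.
3. She should run the gel with 10 mM MgCl₂ as planned and keep it cool, since overheating can damage origami.
4. She should stain the gel and compare each product with the trusted batch. Smearing or extra bands suggest incomplete folding or multimers, and material in the well suggests aggregation. The fast-running excess staples are expected.
5. She should image the preferred product by atomic force microscopy if she needs direct confirmation of its shape.

The plan is approved as written. She should keep the magnesium and adopt the shortest programme whose single sharp band matches the trusted batch.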